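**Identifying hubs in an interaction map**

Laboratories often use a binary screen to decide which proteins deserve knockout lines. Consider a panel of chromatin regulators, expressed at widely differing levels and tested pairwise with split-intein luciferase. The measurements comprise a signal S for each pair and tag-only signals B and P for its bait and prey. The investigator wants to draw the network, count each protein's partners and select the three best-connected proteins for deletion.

Define the network's edges by their distance above a background line fitted to presumed non-interactors, and only then count partners. Include dozens of such pairs in the same experiment, drawing on unrelated proteins and spanning the panel's range of B × P. From these alone, estimate log S = α + β·log(B × P). Draw an edge wherever log S − α − β·log(B × P) exceeds the 95th percentile of that quantity among the negatives.

Partner counts are especially sensitive to this step because a protein's expression affects every pair containing it. Raw signal makes abundant proteins look like hubs. The quotient S/(B × P) can make scarce proteins look like hubs instead, since background may follow a log-log slope well below one. Either error can direct months of knockout work at the wrong genes.

Before choosing targets, confirm that negatives excluded from fitting score evenly across the expression range. Allow for about one false edge per twenty non-binding pairs tested, and remember that the assay misses many true interactions, so a sparsely connected protein may have undetected partners.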